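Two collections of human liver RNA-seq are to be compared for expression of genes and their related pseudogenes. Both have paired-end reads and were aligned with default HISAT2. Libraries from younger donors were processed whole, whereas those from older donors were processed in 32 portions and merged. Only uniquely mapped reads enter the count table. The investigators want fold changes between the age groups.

A read is counted when only one best placement is found. Placements depend on junctions learned from earlier reads, which apparently add alternatives more often than they settle ties. Smaller portions supply fewer junctions, so some multimappers become countable.

Thus observed fold change ≈ consistently aligned fold change × (1 + d), where d = (split count − whole count) / whole count. Overall, d may be around 0.02, but that figure is thinly supported and individual genes may differ. Align one older library both ways to measure d, and realign the older collection whole before attributing differences to age.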